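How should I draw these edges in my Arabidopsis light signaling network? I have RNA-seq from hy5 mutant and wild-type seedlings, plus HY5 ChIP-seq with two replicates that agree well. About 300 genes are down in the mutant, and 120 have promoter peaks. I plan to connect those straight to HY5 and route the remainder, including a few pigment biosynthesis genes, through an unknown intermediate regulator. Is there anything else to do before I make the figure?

Add a third kind of edge for unresolved genes. Your intermediate regulator assumes that no peak means no binding, but ChIP only sees protein that crosslinks and is reachable by the antibody. Replicates can agree perfectly while missing the same sites.

Start with other good HY5 ChIP datasets, which may fill many gaps. Absence from both theirs and yours still leaves binding possible. Next, search all 300 promoters for the motif, including just beyond the transcription start. Draw solid edges for peaks over motifs, and dashed "possibly direct" edges for motifs alone. Use the intermediate only for genes with neither.

Short motifs turn up by chance, so follow up the pigment genes with proximal matches first. Leave their edges dashed until you have evidence independent of crosslinking and antibodies. Motif mutation works, as does UV damage footprinting if the motif has adjacent pyrimidines, although footprints show only occupancy.

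Misses run to about a third for one yeast factor, but that figure may not transfer to HY5. Check what fraction of independently established targets your peaks recover.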